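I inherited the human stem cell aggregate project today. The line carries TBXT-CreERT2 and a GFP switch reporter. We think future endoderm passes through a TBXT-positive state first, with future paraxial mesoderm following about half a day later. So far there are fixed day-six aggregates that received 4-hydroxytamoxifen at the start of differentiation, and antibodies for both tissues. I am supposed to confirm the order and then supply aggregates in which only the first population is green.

Above all, I need a series in which the drug starts later and later, so I can see which tissue stops turning green first. Cells that have finished with TBXT and lost the enzyme are beyond the reach of a late dose.

The fixed samples won't tell me this. Their labelling reflects how much CreERT2 each population made as well as when the drug arrived. If TBXT starts weak and climbs, the second population could be far greener, even on leftover drug. I can change the medium, but I shouldn't assume that activity stops when I do.

First, I'll fix aggregates across the TBXT period after equal drug exposures, stain them in one batch for the oestrogen receptor domain, and measure nuclear signal with unchanged settings. The case for this bias comes from mouse embryos and is correlative. If my signal is flat or falling, it may not apply.

Second, I'll find when activity begins, using nuclear Cre and PCR for the recombined allele. I'll also pulse and wash before TBXT appears. Any GFP above the vehicle control means activity lasted at least that long.

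Third, I'll start all aggregates together and record their morphology at dosing, since equal age needn't mean equal stage.

Fourth, I'll dose separate wells at six-hour steps and grow everything until both tissues are recognisable. Within each aggregate, I'll calculate green area over total area for each tissue. If endoderm is first, its fraction should collapse while mesoderm still labels. Modest endoderm coverage at the earliest dose could simply be poor recombination.

Finally, there is the request for a clean early label. Dosing a day ahead would pair fading drug with weak Cre, probably giving few green cells with no assurance of selectivity. Lowering the dose is equally unproven. I'll ask about a FOXA2 driver instead, expect incomplete coverage and some axial label, and verify that the formed paraxial mesoderm stays dark.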